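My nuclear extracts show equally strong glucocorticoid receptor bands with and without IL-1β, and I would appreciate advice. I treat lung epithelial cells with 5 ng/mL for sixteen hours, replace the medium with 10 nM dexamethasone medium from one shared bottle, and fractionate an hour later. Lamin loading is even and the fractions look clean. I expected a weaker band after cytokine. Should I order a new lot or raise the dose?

Try splitting that shared bottle first. It contains no IL-1β, so every dish spends the decisive hour without cytokine. Equal bands are the expected outcome even with a good lot. Overnight exposure depletes the receptor only modestly, and you cannot count on that to carry inhibition through a medium change.

Prepare two steroid media, one containing 5 ng/mL IL-1β. Give each to both pretreated and untreated dishes, with identical handling, and include vehicle and cytokine-only dishes. Blot nuclear, cytoplasmic and total lysates within the linear range. Normalize nuclear receptor to lamin, then set steroid alone to 100 in each independent experiment.

Expect a clear reduction only where cytokine was present in both phases. About 30% is a reasonable guide, although that estimate comes from imaging one line and densitometry may differ.

If that band weakens, confirm reversal with 1 µg/mL IL-1 receptor antagonist. Your original result would then mean that any inhibition left after washout is too small to detect. If it stays strong, titrate the cytokine and test the lot.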